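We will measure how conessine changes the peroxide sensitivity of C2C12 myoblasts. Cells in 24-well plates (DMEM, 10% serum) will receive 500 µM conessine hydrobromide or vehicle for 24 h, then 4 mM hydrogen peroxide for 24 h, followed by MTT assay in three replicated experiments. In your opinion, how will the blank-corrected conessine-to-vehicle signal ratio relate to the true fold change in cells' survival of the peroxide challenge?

MTT reports the total reducing activity of the cells remaining in a well. The final signal therefore reflects how many cells were alive when peroxide was added, what fraction survived it, and how actively each survivor reduces the dye. The proposed ratio measures peroxide survival only if conessine leaves the other two factors about unchanged.

That is very unlikely at 500 µM. Conessine is a lipophilic steroidal amine of the kind that accumulates in lysosomes and disrupts membranes, and such compounds commonly become toxic at roughly tens of micromolar. Binding to 10% serum is unlikely to offset so large an excess. Most or all treated myoblasts will probably be dead or detached before the challenge, while the vehicle cells keep dividing.

The ratio will therefore be dominated by conessine's own toxicity and will probably fall far below the true fold change, if enough cells remain to define one. For illustration, if pretreatment leaves 5% as many cells and their peroxide sensitivity is unchanged, the ratio is 0.05 although the true value is 1. Because 4 mM peroxide is also harsh, the vehicle signal may approach the blank and make the ratio erratic. Replication will not remove the bias.

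First find a conessine dose that preserves viability, trying roughly 1–20 µM, and a peroxide dose giving about half survival. Then include peroxide-free wells for both pretreatments, normalize each challenged group to its own control, and compare those surviving fractions.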